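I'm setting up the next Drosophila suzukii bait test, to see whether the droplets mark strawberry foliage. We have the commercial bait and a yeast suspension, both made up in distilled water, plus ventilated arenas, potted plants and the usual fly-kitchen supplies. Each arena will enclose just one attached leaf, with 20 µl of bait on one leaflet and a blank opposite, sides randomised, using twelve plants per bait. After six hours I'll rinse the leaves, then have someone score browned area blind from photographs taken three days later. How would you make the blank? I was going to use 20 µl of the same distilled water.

Your photographs will record how much tissue is brown three days after a six-hour exposure, and you want the difference between opposite leaflets to mean marking caused by a bait droplet. For that to hold, the blank leaflet needs to share everything that comes with placing and removing a drop, while lacking the bait ingredients. Both baits are made up in distilled water, so the same volume of that water matches the vehicle, pipetting, enclosure and rinse.

I wonder first whether the blank should also match osmotic strength or acidity, since the fly kitchen could supply sugar or acid. But if concentrated solutes or low pH brown the leaf, that is part of the marking you want to detect. Putting them in the blank could injure the control leaflet and hide a real effect. Such matching would be useful for finding out why a bait marks, which is a later question.

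Water may also dry sooner or spread differently than a sticky bait. Again, staying wet on the leaf is a property of the bait as used, so a thickener would add an untested ingredient without improving the comparison. Nor do I expect distilled water itself to do harm. A 20 µl drop on an intact cuticle for a few hours is much like dew, and the leaves remain attached, so there is no browning from excision to confuse matters.

Could bait influence the opposite leaflet? The drops sit on separate blades, ventilation limits the accumulation of vapours, and any contact during rinsing would be brief and dilute compared with six hours under a droplet. With one leaf per arena, the two baits do not share an enclosure either. Pairing takes care of leaf age and plant condition, randomised sides take care of position, and blind scoring protects the measurement. The rinse also makes it unlikely that brown residue will be scored as damaged tissue.

I find no step between the photograph and your question that calls for a more elaborate control. Use 20 µl of the same distilled water.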